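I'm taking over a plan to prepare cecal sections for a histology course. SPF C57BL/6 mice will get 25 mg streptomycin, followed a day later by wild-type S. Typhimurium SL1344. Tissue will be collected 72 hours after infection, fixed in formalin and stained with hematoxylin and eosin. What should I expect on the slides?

Leftover antibiotic won't kill the inoculum, because SL1344 is streptomycin-resistant.

I am, though, counting on colonization to bring disease, and the flora that a drug spares can influence whether it does. Streptomycin can leave mice full of an SPI-2 mutant but scarcely inflamed at one day, which is why ampicillin is preferred for resistant strains of that kind.

That problem needs such a mutant or a very early endpoint. My strain has both secretion systems, and for wild type the gap between the drugs is already closing by 24 hours. By three days, colitis is well established in the standard model. I'll keep the streptomycin, and expect submucosal edema, neutrophil infiltration, goblet cell loss and epithelial damage.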